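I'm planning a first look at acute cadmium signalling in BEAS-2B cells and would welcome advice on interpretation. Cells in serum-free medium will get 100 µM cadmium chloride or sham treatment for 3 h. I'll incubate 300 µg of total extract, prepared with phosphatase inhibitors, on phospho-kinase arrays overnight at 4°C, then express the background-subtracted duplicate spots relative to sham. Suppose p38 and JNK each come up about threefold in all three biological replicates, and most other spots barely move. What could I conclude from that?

Let's start with what the spots measure, which is the amount of each phosphorylated protein in a fixed mass of extract. Could we simply have more p38 and JNK protein? Both would have to triple within three hours, which is unlikely for these fairly stable kinases. A loading difference would lift the other detectable spots too, and we don't see that.

Next we should consider the dose. Without serum proteins to bind it, 100 µM cadmium is a strong insult, and some cells may be heading towards death. For that to make the result an artefact, we would need extensive lysis or detachment by harvest. We would then expect broader disturbance across the array, whereas a selective rise in two stress kinases fits a regulated response. A look at the monolayer before lysis will help confirm that.

So we can conclude that this exposure increases activating phosphorylation of p38 and JNK in BEAS-2B cells, with about a threefold rise in array signal. That is a sound first result for acute, high-dose cadmium, although it doesn't identify the upstream trigger or exclude earlier, transient changes elsewhere. We would follow it with phospho and total immunoblots across shorter times and lower doses.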